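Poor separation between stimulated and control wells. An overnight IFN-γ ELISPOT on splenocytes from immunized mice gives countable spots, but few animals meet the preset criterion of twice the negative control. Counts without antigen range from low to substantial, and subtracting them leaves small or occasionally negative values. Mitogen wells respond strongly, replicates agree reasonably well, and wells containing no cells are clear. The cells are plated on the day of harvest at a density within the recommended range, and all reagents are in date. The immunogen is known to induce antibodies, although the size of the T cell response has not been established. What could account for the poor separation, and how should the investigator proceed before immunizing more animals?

The likeliest problem is variable background from the cell cultures masking a modest T cell response. Clear cell-free wells, strong mitogen responses and consistent replicates argue against faulty detection. The causes to consider, in order, are:

1. The medium is stimulating the cells. Some FBS lots do this, and mice can respond to bovine proteins carried over in an immunogen. Serum-free ELISPOT media can also contain proteins and occasionally stimulate cells primed by a particular immunogen. Compare the current medium with base RPMI containing the usual supplements but no serum, albumin or serum substitute, including during washes. This can support splenocytes for up to 24 hours. If responses suffer, try another serum-free medium or FBS lot.

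2. The cells were already activated in the mouse. Recent boosting, persistent adjuvant, infection or fight wounds can all raise spontaneous IFN-γ. Check the animal records, and try harvesting two to three weeks after the boost.

3. The preparation is stressing the cells. Process spleens promptly and gently, keep red cell lysis brief, remove clumps and aim for viability above 80 to 90%.

4. The specific response is weak or poorly recalled. Antibodies do not guarantee an IFN-γ response, particularly with alum, and whole protein recalls CD8 cells poorly. Try overlapping peptides at 1 to 2 µg/mL each, with DMSO matched in controls and below 0.5%.

One experiment on remaining immunized mice or frozen cells, alongside naive cells, should separate most of these. Test each animal's cells in both media with vehicle, antigen and peptides, in triplicate at 200,000 and 400,000 cells per well. Background that falls in base RPMI while the specific response survives implicates the medium. Background confined to immunized mice suggests activation in vivo only if it persists in base RPMI, while persistence in naive mice too points to handling or colony health. Cells with a known peptide response are a useful control, because mitogen says little about sensitivity.

Keep the preset criterion, and treat small negative differences as noise. For future studies, also specify a minimum net spot count. If background becomes low and responses remain small, check IL-4 or IL-5, then pilot a Th1-promoting adjuvant with adjuvant-only controls before committing a full cohort.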